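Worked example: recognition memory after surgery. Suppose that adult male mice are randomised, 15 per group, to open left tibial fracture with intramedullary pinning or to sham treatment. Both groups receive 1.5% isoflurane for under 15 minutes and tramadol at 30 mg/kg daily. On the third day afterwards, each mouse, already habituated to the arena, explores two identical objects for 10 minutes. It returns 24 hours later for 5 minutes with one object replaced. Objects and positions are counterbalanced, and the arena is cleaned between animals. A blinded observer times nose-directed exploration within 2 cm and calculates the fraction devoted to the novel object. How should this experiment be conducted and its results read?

The score begins as information gathered during the ten-minute familiarisation. A mouse with a pinned leg could visit the objects less, learn less and later appear forgetful. For that to explain a deficit, actual investigation time would have to fall substantially. Pinning stabilises the bone, however, and by the third day mice generally bear weight and cross a small arena readily. Ten minutes is ample for the few tens of seconds of investigation usually needed, even with a limp.

That information must then survive for 24 hours. Tramadol could affect attention or consolidation, but both groups receive the same dose, and the brief, matched isoflurane exposure has long since cleared. These treatments are therefore unlikely to create a group difference, and a clear novelty preference in shams would show that learning remains possible under them.

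At testing, memory becomes a choice between objects. Slower walking reduces visits to both, so it largely cancels in the fraction: 26 of 40 seconds and 13 of 20 seconds both give 0.65. Any turning bias from the left leg is spread evenly by counterbalancing, and resting beside an object is omitted because only nose-directed exploration counts. The fraction becomes unreliable mainly when total exploration falls to a few seconds, which should be uncommon by day four.

The experiment can therefore run as described. Objects should be explorable from the floor, tramadol given at a consistent time after behavioural sessions, and total exploration reported for both phases, with a preset minimum such as 20 seconds during familiarisation. Each group should be compared with the chance value of 0.5, and the groups compared directly. With adequate exploration, a lower fraction after fracture, alongside a preference in shams, is properly read as impaired 24-hour recognition memory following surgery.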